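The branches of a fruit fly neuron can change slightly when it expresses a supposedly dead version of a protein that blocks transmitter release. Leftover activity may be responsible. If the live version shifts branching the same way, comparing only those two understates its effect.

Unweathered rock can be an equally misleading reference. Once crushed, it dissolves readily in the reagents used to extract weathering products, probably from newly broken surfaces, and subtracting its yield hides real product. Neither reference is a true zero.

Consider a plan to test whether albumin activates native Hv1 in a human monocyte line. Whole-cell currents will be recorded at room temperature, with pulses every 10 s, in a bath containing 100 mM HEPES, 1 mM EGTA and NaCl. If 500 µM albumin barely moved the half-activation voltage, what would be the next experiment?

The comparison assumes that the starting solution leaves the system at rest. Whenever the starting condition already carries part of the effect, the measured difference is too small. EGTA may be doing what the dead protein and the crushing do, in which case we would wrongly decide that monocyte channels ignore albumin. The resemblance is one of logic, and cannot tell us how much is hidden.

That depends on the cell. In transfected HEK293T cells, chelator shifts activation by some −40 mV and albumin has no additional effect, whereas in sperm albumin still works. The next experiment should therefore use a bath lacking chelator and added divalent ions. Test it alone, with albumin, with 1 mM EGTA and with both, all at one pH. If masking is responsible, each agent alone should shift the curve. Then distinguish zinc removal from binding in transfected cells, using the weakly zinc-binding H140A mutant, S3–S4 loop mutants and FRET.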